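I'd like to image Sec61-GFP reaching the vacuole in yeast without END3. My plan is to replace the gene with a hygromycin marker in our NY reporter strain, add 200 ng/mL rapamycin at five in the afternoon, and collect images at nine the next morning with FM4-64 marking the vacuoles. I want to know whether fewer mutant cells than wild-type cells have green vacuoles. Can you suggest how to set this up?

Most people would pilot with the library end3Δ, but fresh knockouts look much sicker, at least by eye against one library strain. After 16 h in rapamycin, dead cells prevent scoring. First count dead cells in two fresh knockouts at 3 and 16 h. If they survive, image overnight as planned. If they die, deplete degron-tagged End3 and Pan1 with 250 μM auxin for 90 min, then add rapamycin. Score Atg40-Atg11 colocalization, an early step preceding delivery, in living cells at 3 h, against vehicle, pre-rapamycin and auxin-treated wild-type controls.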